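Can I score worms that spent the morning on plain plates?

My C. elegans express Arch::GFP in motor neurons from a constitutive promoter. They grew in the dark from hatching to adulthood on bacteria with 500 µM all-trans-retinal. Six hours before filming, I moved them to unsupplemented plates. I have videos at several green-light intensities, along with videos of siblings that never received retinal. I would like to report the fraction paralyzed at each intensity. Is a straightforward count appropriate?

Videos like yours arise when Arch binds dietary retinal and, under green light, pumps protons out of the motor neurons. This suppresses their activity, and the worm stops. The fraction that stops depends on how much loaded Arch the animals carry and how much light reaches them.

A move to plain plates causes trouble when it comes before the protein has accumulated. Heat-shock-induced Arch needs about 12 hours to become fully effective, whereas free retinal appears to run short within about 6 hours of withdrawal. Worms taken off retinal around induction therefore fluoresce but show essentially no paralysis.

Your promoter is constitutive, however. Arch was present and loading throughout growth on retinal, and loaded Arch can work for a day or more without a fresh supply. Go ahead with the ordinary count.

1. Calculate each intensity by dividing the power measured at the plate, in mW, by the illuminated area, in mm².
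2. Apply one definition of stopping to every video, preferably without knowing which group you are watching.
3. Include only transgenic animals that were moving before the light came on.
4. At each intensity, divide the number that stopped by the number tested. Report both counts and a binomial confidence interval.
5. Score the never-fed siblings identically, to show how much stopping comes from spontaneous pauses or the light itself.
6. Plot both fractions against intensity. If your series spans it, read off the intensity at which half the fed worms stop.

You do not need to refeed the animals or correct for the six hours. State the feeding and transfer times in your methods. If the transgene is an extrachromosomal array, mention that too, since mosaic expression can leave some animals unresponsive. Stopping that rises with intensity in fed worms, well above that of their siblings, can be read as Arch-mediated silencing.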